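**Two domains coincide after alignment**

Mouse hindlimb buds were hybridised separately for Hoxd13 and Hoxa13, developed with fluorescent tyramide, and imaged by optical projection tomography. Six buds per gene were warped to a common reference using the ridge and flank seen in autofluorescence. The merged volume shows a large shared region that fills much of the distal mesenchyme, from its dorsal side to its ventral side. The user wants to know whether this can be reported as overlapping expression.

**Likely cause.** The domains really do overlap. Spurious overlap is a concern when dark NBT/BCIP conceals a thin landmark epithelium, whose signal then maps down into adjacent tissue. These buds were developed fluorescently, so no dark precipitate has obscured the ridge. The shared region is also far thicker than a tissue boundary. No change of staining is needed.

**Action.** Finish the standard analysis with the existing scans.

1. Confirm that the reference matches the specimens in stage. It should be unstained and fixed in 4% paraformaldehyde containing 0.2% glutaraldehyde, so that its anatomy is bright.
2. Review the landmarks. They should lie on the ridge, at the boundary between limb and flank, and at proportional intervals along each axis.
3. Overlay each bud's anatomy on the reference after fitting the thin-plate spline. Correct any misplaced points, and use the identical warp for that bud's signal.
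4. Calculate the median of the six buds at every voxel, separately for each gene. This gives conservative domains that resist outliers. View the mean as well if faint margins matter, bearing in mind that it favours strongly labelled buds.
5. Run the ordinary accuracy check with markers from adjoining but distinct tissues. Their overlap shows how much uncertainty to attach to the edges of the shared region.
6. Look through the unwarped volumes to see that each gene fills the corresponding part of the distal mesenchyme, and then display the intersection of the two medians.

**Reporting.** State that the genes have broadly overlapping domains in distal mesenchyme, and give the stage, number of specimens and thresholds. Keep the description at the scale of tissue regions, as with any warped data. A further claim about individual cells, or about the thin ectoderm covering the region, would call for double labelling or sections. The regional conclusion can be reported as it stands.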